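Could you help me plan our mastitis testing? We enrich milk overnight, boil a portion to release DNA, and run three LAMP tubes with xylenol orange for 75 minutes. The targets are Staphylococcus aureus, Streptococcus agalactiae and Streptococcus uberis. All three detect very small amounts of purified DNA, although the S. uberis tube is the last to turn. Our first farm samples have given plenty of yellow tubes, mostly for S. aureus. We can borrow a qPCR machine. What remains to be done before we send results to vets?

A yellow tube tells you that the pH has dropped from about 8.5 to below 6.7, and a weak reaction can copy its target without getting that far. In milk extracts this could affect just one primer set, however good it looks on purified DNA. Your slow S. uberis set is the first suspect, but test all three.

1. Begin with spiked milk, because this matters most. Take milk that is free of the targets and add each organism separately at 1, 10, 100, 1,000 and 10,000 CFU per portion, in replicate. Include unspiked portions, then enrich and boil exactly as usual.
2. Record the colours and run those same reactions on a gel, opening them well away from your setup bench. Test the same extracts by qPCR.
3. Find the lowest inoculum that each readout reliably detects. A ladder from a tube that never went yellow means that the indicator missed real product. Detection by qPCR alone suggests poorer amplification. Flag any target whose colour limit is worse.
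4. For flagged targets, try 90 minutes, and titrate the dye from 0.03 to 0.12 mM on weak positives, since too much can mask them. Neither change is a guaranteed cure, so repeat the spiked series and negative controls afterwards.
5. On farm samples, calculate each target's sensitivity as the number positive by both colour and qPCR divided by all qPCR positives. Give a confidence interval. With few positives, a nonsignificant difference does not show that the tests are equivalent.

Meanwhile, send colour negatives for every flagged or unvalidated target to qPCR. If you cannot, tell the vet "not detected by colour, unconfirmed". Evidence on how often large losses occur is thin, so your own milk series must decide. Any target that matches qPCR there can be reported without routine confirmation.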